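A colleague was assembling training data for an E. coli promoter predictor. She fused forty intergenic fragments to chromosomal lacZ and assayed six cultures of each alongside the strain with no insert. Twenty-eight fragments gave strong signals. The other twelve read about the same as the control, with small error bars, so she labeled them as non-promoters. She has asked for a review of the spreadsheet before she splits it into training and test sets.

Subtracting the control and labeling the zeros as negatives is the natural first move, but it does not justify those twelve labels. An insert can lower the reporter's background, for example by reducing upstream read-through. A real weak promoter can then bring the reading back to the no-insert value. Six cultures measure that coincidence precisely without exposing it, and the predictor could learn to reject weak promoters.

She should keep the strong positives, mark the twelve as unresolved, and withhold them from both sets until each has its own baseline.

For each fragment, she should locate candidate −10 elements on both strands, preferably from mapped starts. She should then inactivate every sigma-70 candidate facing lacZ with an A-to-T change at −11, preserving length and junctions, and assay the intact, mutant and no-insert strains together. Activity is the intact mean minus the fully inactivated mean.

A reproducible drop earns a positive label. No drop means that no activity was detected from those elements under those conditions, and the label should carry that qualification.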